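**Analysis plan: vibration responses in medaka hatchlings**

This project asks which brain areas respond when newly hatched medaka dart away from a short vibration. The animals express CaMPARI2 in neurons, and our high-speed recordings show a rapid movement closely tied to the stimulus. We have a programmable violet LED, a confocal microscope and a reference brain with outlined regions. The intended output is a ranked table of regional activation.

**1. Establish the illumination delay.** Our provisional setting will be a 250-ms, 405-nm pulse beginning 750 ms after vibration onset. Lighting as soon as the dart ends would assume that convertibility peaks at once and then fades. Instead, it appears to develop slowly, making onsets of 500-750 ms more effective and less variable than 250 ms. Starting too early could sacrifice a third to a half of the enrichment in the most responsive areas.

**2. Validate that choice.** The guidance derives from one zebrafish line and behavior, and support from other laboratories is uneven. We will therefore pilot 250, 500, 750 and 1,000 ms with approximately ten hatchlings per onset. Auditory and reticulospinal reference regions will be specified beforehand. We will fix the delay that combines high enrichment with low spread, then use fresh animals for the main dataset.

**3. Standardize exposure.** Each animal will receive about 100 pairings separated by 45 s, totaling 25 s of light. We will measure irradiance at the dish, aiming for about 1.1 W/cm², and track habituation on video.

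**4. Match the controls.** Their vibrations and light dose will be identical, but each pulse will terminate at vibration onset. This accounts for gradual changes in behavioral state that light-only controls would miss.

**5. Check the animals.** We will verify comparable escape rates between groups and green fluorescence in the cells of interest.

**6. Calculate enrichment.** After registration, R will be the red/green ratio for each region in each hatchling. We will compute log2(R / median control R), using controls for the same region, then rank regions by their median and display individual values.

**7. Respond to poor labeling.** Weak or erratic reference regions will prompt another look at pulse onset before any increase in light. If the flashes disrupt the behavior, we will consider pERK mapping instead.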